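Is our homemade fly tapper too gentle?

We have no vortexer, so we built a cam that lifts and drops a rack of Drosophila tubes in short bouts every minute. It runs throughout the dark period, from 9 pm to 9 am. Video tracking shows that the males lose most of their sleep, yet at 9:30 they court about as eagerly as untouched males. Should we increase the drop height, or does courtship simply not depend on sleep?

Best answer: Your run lasts 12 hours and stops exactly at lights-on. Mechanical deprivation on that schedule generally spares courtship, so this result says little against either your tapper or a role for sleep. Harder drops risk injury.

Keep the height and run from 9 pm to 1 pm, tapping for about 15 seconds per minute. Sixteen hours should cause a severe deficit. Even 1 am to 1 pm should cause some decline.

To see whether the knocks themselves are responsible, tap another rack from 5 am to 1 pm for 30 seconds per minute at the same cam speed. It receives equally many drops, ending equally recently. At 1:30, film both groups and untouched males for 10 minutes. If the eight-hour group courts far more than the 16-hour group, prolonged sleep loss is the likely cause.

Use your tracking to confirm that the males still walk and that a parallel 16-hour group shows rebound sleep. These timings rest on limited evidence from shaking, so pilot them on your device.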